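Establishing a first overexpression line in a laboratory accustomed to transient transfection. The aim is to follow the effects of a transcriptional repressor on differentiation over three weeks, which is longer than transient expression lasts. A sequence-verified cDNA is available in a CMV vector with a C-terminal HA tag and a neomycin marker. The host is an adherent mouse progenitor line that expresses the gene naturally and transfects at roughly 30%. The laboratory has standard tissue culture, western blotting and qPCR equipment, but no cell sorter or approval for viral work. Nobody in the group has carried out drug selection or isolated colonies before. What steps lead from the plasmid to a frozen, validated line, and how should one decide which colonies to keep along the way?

Transfect, select in G418 and keep three independent clones whose expression lasts through differentiation. Allow about three months.

- Confirm the HA-tagged protein by transient transfection. Meanwhile, test 100 to 1,000 µg/mL G418 on parental cells and choose the lowest dose that kills them all in 7 to 10 days.
- Linearise the plasmid outside both expression cassettes and transfect, including empty vector and mock controls.
- After 48 hours, split 1:10, 1:50 and 1:200 into 10 cm dishes with G418. Feed every three days for about two weeks, until the mock cells are dead and colonies are visible.
- Pick about 24 isolated colonies with cloning rings or a pipette tip. Include smaller ones, since the repressor may slow growth, and freeze the remainder as a backup pool.
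- Blot for HA, then use an antibody against the repressor, or qPCR, to compare with endogenous levels. Freeze all HA positives immediately, including faint ones.

Favour clones with full-length protein, normal progenitor markers and reproducible repression of a known target by qPCR. Don't require more total protein than in parental cells. If the repressor turns down its own gene or a stabilising partner, a working clone may have the same amount or even less. When protein is low, check the mRNA for silencing. Compare your chosen clones with several empty vector clones, because clones naturally differ in differentiation. Bank ten mycoplasma-negative vials each and test a thaw.

Check HA on day 21, as CMV often silences during differentiation. If it fades, move to EF1α or CAG. If only empty vector gives healthy expressing lines, use a doxycycline-inducible piggyBac vector.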